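In leaf protoplasts imaged at standard GFP settings (488 nm excitation, 499–535 nm detection), chloroplasts can show green signal both inside and as a rim resembling envelope labeling. This false rim is the chloroplast's own fluorescence, and it persists at higher resolution. It is tempting to reason that chlorophyll emits red light and fills the organelle, so a green outline must be GFP. That reasoning makes a plasma membrane protein appear to occupy the envelope too.

Chlorophyll bleed-through is an untested explanation, and flavins or carotenoids could be responsible, so do not rely on blocking red light or subtracting the red channel. Handle a doubtful rim as follows.

1. Separate GFP from background by fluorescence lifetime imaging, which requires special hardware. With Leica's FAST FLIM, use a ×40 water objective (NA 1.1), 473 nm excitation, 493–550 nm detection and 10 line accumulations.
2. Compare the rim with unambiguous GFP, such as a labeled plasma membrane. If the rim has no component with GFP's lifetime, report no detectable envelope GFP. Trace amounts could escape detection.
3. Without lifetime hardware, scan excitation and emission wavelengths and reimage, starting with 482 nm excitation and 525–542 nm detection. These settings can give clean images, but lack a same-microscope comparison with standard settings. The narrow window could hide faint real signal, so confirm that genuine GFP stays bright.

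If you lack lifetime imaging or use another system, image expressing and GFP-free cells at identical settings. Treat both alike, including any Agrobacterium infiltration, because stress can change autofluorescence. Compare many cells from two preparations. If GFP-free rims are absent or far dimmer than those in expressing cells, keep standard settings and use markers to distinguish the envelope from neighboring cytosol and membranes. Otherwise, these images cannot support envelope localization, so use the steps above. This check measures background without identifying the pigment.

The artifact is established in Nicotiana benthamiana mesophyll protoplasts transiently expressing aquaporin-GFP fusions. Do not assume that intact leaves, other species or other tags escape it. Some proteins do reside in the envelope, and immunogold labeling can support that independently. Standard imaging remains appropriate for bright signal well away from chloroplasts and for cells without plastids.

From fluorescence images, assign a fusion to the envelope only when the rim differs from or clearly exceeds chloroplast background and lies on that membrane. Otherwise, report only the unambiguous location.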